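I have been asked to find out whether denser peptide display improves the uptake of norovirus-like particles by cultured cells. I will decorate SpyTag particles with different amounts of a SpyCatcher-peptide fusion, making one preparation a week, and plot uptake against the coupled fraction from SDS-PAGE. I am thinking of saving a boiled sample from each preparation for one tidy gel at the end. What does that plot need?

My horizontal axis has to describe the particles the cells actually receive. In this system, long storage of SDS-boiled samples inflates apparent coupling. The evidence is bench experience rather than published measurement, but I will plan around it. Conjugate formed in a saved tube would count as display that the cells never saw, distorting my curve. I will therefore drop the final gel. On each uptake day, I will boil a sample, load it at once, and plot uptake against that lane's conjugate signal divided by its coupled plus uncoupled capsid signal.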